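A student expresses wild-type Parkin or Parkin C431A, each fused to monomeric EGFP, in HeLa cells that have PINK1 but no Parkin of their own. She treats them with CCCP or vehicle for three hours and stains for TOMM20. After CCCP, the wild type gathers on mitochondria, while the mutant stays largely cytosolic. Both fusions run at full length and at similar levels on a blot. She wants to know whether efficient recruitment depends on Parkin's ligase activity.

**Question 1. Could the constructs be distorting this comparison?**

Distortion arises when Parkin carries a tag that associates with itself, such as dimeric GST or oligomeric Ash. One molecule bound to phospho-ubiquitin then probably brings its partners along, so even an inactive mutant can accumulate visibly and catalysis looks dispensable. Her tag is monomeric EGFP, which supplies no such partners. The cells also lack endogenous Parkin that could lay down ubiquitin for the mutant. The constructs suit the question, and she can compare them directly.

**Question 2. How should she complete the analysis?**

She should take the ordinary steps.

1. Choose cells with similar, moderate green fluorescence, so that expression does not differ between groups.
2. Define a positive cell in advance as one with clear Parkin enrichment on TOMM20-stained mitochondria.
3. With sample identities hidden, score over 100 cells per construct and treatment in each of three independent experiments.
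4. Calculate the percentage of positive cells as 100 times the number positive divided by the number scored.
5. Compare mutant with wild type, treating each experiment as one replicate, and show the vehicle values alongside.

Recruitment of the wild type shows that the treatment and the PINK1 pathway are working. The blot argues against loss or cleavage of the mutant protein. She has no need to reclone either construct.

**Question 3. What can she conclude if the counts agree with the images?**

She can conclude that efficient recruitment requires ligase activity under these conditions. Active Parkin deposits ubiquitin, PINK1 phosphorylates it, and the resulting phospho-ubiquitin docks more Parkin. C431A cannot drive this feedback, so it has only the few initial sites to bind. She should describe it as poorly recruited at three hours, since a small bound pool could be hidden by the cytosolic signal.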